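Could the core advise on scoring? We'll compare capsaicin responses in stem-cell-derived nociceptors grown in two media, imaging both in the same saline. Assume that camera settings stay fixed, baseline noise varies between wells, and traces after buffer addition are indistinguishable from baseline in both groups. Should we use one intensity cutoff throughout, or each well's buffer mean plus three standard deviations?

Thanks for asking. Different media can fluoresce differently, but imaging in the same saline takes care of that.

Your second option lets a control procedure decide what counts as signal, which conceals effects whenever the procedure itself excites the sample. After oxaliplatin, for instance, nociceptors can react to buffer addition, driving the cutoff high enough to miss agonist responders.

For that to happen, the buffer traces must contain real responses. Under your conditions they contain only noise, which is exactly what the formula is meant to estimate.

Take the second option, since a single cutoff would be too lenient in noisy wells or too severe in quiet ones. Calculate buffer mean plus three standard deviations from all cells in each well, and count the capsaicin responses above it.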